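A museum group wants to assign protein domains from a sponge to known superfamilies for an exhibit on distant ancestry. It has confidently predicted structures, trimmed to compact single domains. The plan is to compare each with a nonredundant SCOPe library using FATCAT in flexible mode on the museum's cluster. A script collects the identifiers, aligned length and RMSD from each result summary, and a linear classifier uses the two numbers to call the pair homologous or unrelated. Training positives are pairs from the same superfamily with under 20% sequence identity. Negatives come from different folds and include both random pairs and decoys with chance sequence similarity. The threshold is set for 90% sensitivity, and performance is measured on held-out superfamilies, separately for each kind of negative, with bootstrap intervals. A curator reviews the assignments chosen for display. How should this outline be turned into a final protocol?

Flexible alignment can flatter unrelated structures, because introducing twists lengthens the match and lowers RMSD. Which class gains more from that freedom? Compact relatives should already fit roughly as whole bodies, whereas unrelated domains share helices and strands but arrange them differently. Moving the pieces separately therefore risks erasing the very difference the classifier needs. A twist penalty limits the bending, but the reported RMSD is still measured after it.

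Flexibility can still help find corresponding residues, so the final protocol should keep FATCAT's matches and change how they are scored. The script should read the matched Cα positions from the original coordinates, fit one rigid superposition to all of them without rejecting outliers, and pass that RMSD and the aligned length to the classifier. The classifier and its 90% threshold are then refitted, and sponge domains are scored identically.

The size of the benefit is uncertain, so both RMSDs should be compared on held-out superfamilies at equal sensitivity, for each kind of negative. The curator should also inspect apparent hinge cases, where rigid scoring could reject a true relative.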